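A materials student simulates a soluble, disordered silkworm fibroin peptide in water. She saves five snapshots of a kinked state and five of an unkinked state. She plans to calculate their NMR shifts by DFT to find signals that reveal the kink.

1. Why should she first replace all waters with a continuum?

Frozen waters differ between snapshots, creating scatter that can obscure most signals. The continuum's amide proton bias mostly cancels between states.

2. How should she find the signals?

She should seek mean differences above 3.29 pooled standard deviations at every nucleus, since atom type predicts little. Inexpensive empirical predictors deserve a run, as they can rival or surpass DFT here.

3. Is improvement guaranteed?

No. Reports conflict, so she should compare the spread at several sites under both solvent treatments.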